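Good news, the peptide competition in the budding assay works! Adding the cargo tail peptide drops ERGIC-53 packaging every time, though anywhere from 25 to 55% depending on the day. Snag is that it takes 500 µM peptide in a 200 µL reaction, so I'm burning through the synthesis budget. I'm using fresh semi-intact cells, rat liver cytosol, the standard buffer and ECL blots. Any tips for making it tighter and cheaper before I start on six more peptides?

Shrink the reaction first. Going to 50 µL at the same concentrations cuts peptide use fourfold, and loading the whole vesicle pellet recovers some signal. Use low-binding tubes and take a fixed volume of supernatant, staying well clear of the donor pellet.

Much of the scatter probably comes from ECL and daily differences in the cells. Switch to fluorescent detection if you can, run an input dilution series, and normalize ERGIC-53 to Sec22b in the same lane, once you've confirmed that it tracks another independent cargo such as syntaxin 5, since Sec22b reports only on Sec24A/B. Run duplicates against the same day's untreated control. Make one large batch of semi-intact cells, freeze single-use aliquots in sorbitol buffer, and check that they still bud without releasing ribophorin I. Stick to one cytosol batch too.

Next, titrate cytosol down to about half-maximal budding and retest at 125, 250 and 500 µM peptide, preincubated for 15 minutes on ice. Less coat should make competition easier, and liver cytosol also contains peptidases, so try bestatin and a 20 minute reaction. Purified COPII is the fallback if degradation persists.

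Standard buffer is also rich in acetate, which can bind the Sec24 B site that ERGIC-53 uses and may compete with your peptide. Try washing the cells and desalting the cytosol into 20 mM HEPES pH 7.2, 110 mM KCl and 2 mM MgCl2. Any saving is uncertain, so run the titration in both buffers before switching.

For the six new peptides, order a few milligrams each with acetylated N-termini, keeping the C-terminus free wherever it forms part of the motif. Neutralize the stocks, since residual TFA can acidify reactions. Include a motif mutant control, and run your current peptide every time as the reference.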